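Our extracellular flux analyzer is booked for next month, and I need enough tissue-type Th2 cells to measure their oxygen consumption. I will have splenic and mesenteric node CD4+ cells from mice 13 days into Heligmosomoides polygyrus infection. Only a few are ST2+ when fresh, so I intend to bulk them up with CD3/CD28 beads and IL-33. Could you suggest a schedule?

Skip the beads. Your cells were primed in the mouse, and further CD3/CD28 stimulation favors ST2-negative growth. Even with IL-33, it costs you both purity and absolute ST2+ yield.

On day 0, plate total CD4+ cells in complete RPMI 1640 at 0.5 million/mL, using 1.2 mL per uncoated 12-well position. Add human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL), without IL-4 or anti-IFN-γ. If numbers are tight, add the pair IL-25 and TSLP (25 ng/mL each). One without the other gains nothing, and the pair's product is less fully characterized. Keep small IL-2-only and anti-CD3/CD28 wells for comparison.

During culture, avoid arginine depletion, rapamycin and polyamine synthesis inhibitors, which would alter the population you end up measuring.

On day 5, count GATA3+ST2+FOXP3− cells in an aliquot and test the medium for amphiregulin. Enrich before loading the analyzer, because it averages over a mixed culture. The TSLP receptor can replace GATA3 when you sort live ST2+ and ST2-negative Th2 cells. Report the cells as tissue-resident-like, since actual residence is unproven.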